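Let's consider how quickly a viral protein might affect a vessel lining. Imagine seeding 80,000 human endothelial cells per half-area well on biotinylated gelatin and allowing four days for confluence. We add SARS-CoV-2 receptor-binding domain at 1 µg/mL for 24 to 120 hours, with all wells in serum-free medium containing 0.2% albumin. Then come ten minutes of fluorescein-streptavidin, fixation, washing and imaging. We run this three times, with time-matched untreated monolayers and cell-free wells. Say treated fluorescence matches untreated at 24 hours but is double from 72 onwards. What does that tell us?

The tracer starts above the monolayer and is retained wherever it reaches biotinylated gelatin within ten minutes. Unbound tracer washes away, and cellular uptake over so short a pulse should be small. Each value is thus a snapshot of accessible substrate, so the later rise cannot be tracer accumulating over days.

Dead or detached cells would expose gelatin just as opened junctions do, and several days without serum can strain endothelium. However, the time-matched controls share that medium, so starvation alone cannot explain the doubling. Extra cell loss caused by the protein could contribute, and against a tight baseline it would not take much. That would still be a treatment-induced barrier defect, and the existing images can distinguish the routes: junctional leakage outlines cells, whereas detachment leaves cell-sized or larger patches. Nothing given points specifically to detachment.

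Signal could also be lost if free biotin in the medium occupied the streptavidin, or if cells degraded the gelatin. The first would affect both groups alike, and the second would tend to understate leakage. The cell-free wells show whether the tracer binds and where the ceiling lies. Untreated values well below that ceiling at 24 hours would confirm that the early match reflects intact barriers, as expected after dense seeding and four days of growth.

The likeliest reading is that 1 µg/mL receptor-binding domain causes a delayed increase in endothelial permeability under these conditions, undetectable at 24 hours, established by 72 and persisting to 120. Onset lies between 24 and 72 hours, which fits a gradual cellular change, although a brief response that resolved before the first measurement would have been missed. The doubling means about twice as much tracer reached the substrate, without necessarily meaning a doubled permeability coefficient or identifying the receptor involved.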